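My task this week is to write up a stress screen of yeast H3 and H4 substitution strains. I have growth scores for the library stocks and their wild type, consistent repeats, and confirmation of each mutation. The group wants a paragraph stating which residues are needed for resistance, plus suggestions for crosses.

A rushed paragraph would credit residues with effects that might come from secondary mutations or altered ploidy. Repeats from one stock can't separate these, and even dramatic phenotypes can vanish or worsen on rebuilding.

I'll write "these library strains are sensitive" for now. Naming a residue must wait until I've integrated its allele into a new haploid, compared independent isolates with identically made controls, and seen sensitivity recur and cosegregate. Every proposed cross gets a DNA content check against haploid and diploid standards first, since diploidized stocks still mate.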